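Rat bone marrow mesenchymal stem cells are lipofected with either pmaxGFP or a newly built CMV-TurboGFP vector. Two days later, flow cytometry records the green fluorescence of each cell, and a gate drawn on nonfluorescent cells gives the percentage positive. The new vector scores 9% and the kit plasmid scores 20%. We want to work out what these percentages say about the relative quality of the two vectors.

Suppose a fraction d of cells receives DNA. Model each recipient's signal as v × r × x, where v is vector output, r is reporter signal per unit output, and x varies between cells. If detection above autofluorescence requires a signal exceeding T, then:

Fraction positive = d × Pr[x > T/(v × r)].

Only the product v × r appears, so a dimmer reporter is indistinguishable from a weaker vector. Nor does kinship guarantee equal r: TurboGFP tends to give dimmer cells, and hence fewer positives, than its aggregating relative in pmaxGFP.

We must therefore hold r fixed. Clone the same TurboGFP, with matching translation start context and position, into the kit backbone. Transfect the new vector (A), this hybrid (B) and pmaxGFP (C) in equimolar amounts on several days. Within each day, for percentage and intensity alike:

A/C = (A/B) × (B/C).

A/B compares the vectors, while B/C isolates the reporter. Evidence on the size of B/C is limited, so measure it. Establishing a difference in d requires an independent uptake assay.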